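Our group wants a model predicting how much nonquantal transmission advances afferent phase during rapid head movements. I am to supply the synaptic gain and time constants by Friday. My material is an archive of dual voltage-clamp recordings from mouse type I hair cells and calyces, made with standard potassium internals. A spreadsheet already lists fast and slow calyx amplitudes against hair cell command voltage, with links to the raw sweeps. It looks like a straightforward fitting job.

Fitting the spreadsheet assumes that every row describes a synapse. If a hair cell seal gave way, depolarizing commands would have pushed pipette K+ straight onto the calyx, still producing tidy fast and slow currents. My gain would then describe an electrode, and my kinetics might simply be the calyx's own. Both errors would pass into the phase prediction, however good the fit looked.

So most of my effort goes into tracing each row to its simultaneous presynaptic record, before leak subtraction. I have three questions for that record. Is holding voltage over holding current greater than roughly 100 MΩ? Do ±10 mV pulses around −100 mV produce membrane capacity transients? Do larger commands produce nonlinear activation and tail currents? Resistance near 10 MΩ, filter-limited edges, and a linear plot through zero after offset correction identify a lost seal. Large conductance alone does not, since these cells can reach 80 nS.

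Next I will add two columns for the calyx. One compares onset and offset jumps, which are symmetric in the artifact. From a hyperpolarized hold, true responses grow gradually, fall suddenly at repolarization, and finish with several decay components. The other compares the evoked slow time constant with that from a +10 mV calyx step. A match within about 10% warns me that I may be about to label the terminal's own relaxation as synaptic.

Rows that fail, or whose hair cell channel is missing, stay out of the model. Before representing the slow term as cleft K+, I will check that the hair cell's reversal potential rises with outward current. That takes G = (Iss − Itail)/(Vss − Vtail) and Erev = Vss − Iss/G, using end-of-step and immediate tail measurements with voltages corrected for series resistance.

Only then will I fit gain and kinetics. The screening values have a thin evidence base, so I will run the model with and without borderline blocks and report whether the phase changes.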